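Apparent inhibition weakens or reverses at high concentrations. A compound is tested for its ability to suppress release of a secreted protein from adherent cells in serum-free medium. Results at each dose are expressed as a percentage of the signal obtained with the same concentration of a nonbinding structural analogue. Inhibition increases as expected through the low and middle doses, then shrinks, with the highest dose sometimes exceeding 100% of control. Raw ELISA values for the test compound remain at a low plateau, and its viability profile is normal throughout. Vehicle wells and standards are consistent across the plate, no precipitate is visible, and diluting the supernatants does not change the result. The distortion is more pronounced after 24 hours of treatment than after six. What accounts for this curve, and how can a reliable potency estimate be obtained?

The likeliest explanation is that the nonbinding analogue is toxic at high concentrations, shrinking the denominator. The test compound's raw signal stays flat, so the rising percentage must come from a falling analogue signal. For example, a constant 20 units reads as 20% against a control of 100, but 125% against a control of 16. Worsening at 24 hours fits cumulative injury, particularly without serum to bind free compound.

To confirm this, plot the analogue's raw values against vehicle and measure viability and cell number in its wells, since normal viability with the test compound says nothing about the analogue. If those cells are healthy, the analogue probably suppresses production or secretion through an off-target effect. Assay interference is unlikely given the dilution result.

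For potency, normalise the existing data to matched vehicle and fit a four-parameter logistic curve, letting the lower plateau float. Report the IC50 with its confidence interval and maximal inhibition, using at least three independent experiments. Plot the analogue separately, and use it as evidence of specificity only where it remains near vehicle.

For future runs, favour six hours if the signal is adequate, with eight to ten concentrations around the IC50. If specificity at high doses matters, use another inactive analogue or test the compound in cells lacking the target.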